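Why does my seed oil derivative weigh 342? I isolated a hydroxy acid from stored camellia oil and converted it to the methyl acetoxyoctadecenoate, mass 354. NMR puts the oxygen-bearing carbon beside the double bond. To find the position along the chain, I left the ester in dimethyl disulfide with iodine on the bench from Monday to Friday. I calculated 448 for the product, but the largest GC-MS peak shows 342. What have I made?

You have most likely made two overlapping, isomeric allylic thioethers. Allylic acetates mainly replace acetate with methylthio, losing 12 mass units and keeping a double bond, with sulfur at either end of the allylic unit. Further addition gives tris(methylthio) products at 436, but these remain minor after four days. Extract 342 and look across that peak for fragments at 86 plus the mass of each group flanking the three-carbon unit. The free alcohol would mainly give the normal bis(methylthio) adduct, although hydrolysis in acetonitrile/HCl would destroy it and leave mostly thioethers again.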